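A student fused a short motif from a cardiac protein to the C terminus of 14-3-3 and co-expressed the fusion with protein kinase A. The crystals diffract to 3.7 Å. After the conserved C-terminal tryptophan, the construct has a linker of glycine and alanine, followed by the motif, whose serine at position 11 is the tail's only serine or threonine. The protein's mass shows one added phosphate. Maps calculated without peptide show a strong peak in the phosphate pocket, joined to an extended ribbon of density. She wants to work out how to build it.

Start from how the density arises. The kinase phosphorylates suitable serines and threonines, the groove captures a phosphorylated segment, and the crystal records its backbone with little side-chain detail. The possible occupants are therefore the tail's phosphorylatable residues.

A linker serine just before the motif's arginines would add a candidate, because that segment resembles a normal site when read backwards and can apparently bind in reverse. One would then have to count residues from the tryptophan and test both directions. Here the linker contains only glycine and alanine, so there is a single candidate, and the usual approach is right.

Geometry raises no objection. A residue n positions after the tryptophan can reach about 3.5 × n Å, which gives about 38 Å for position 11, and ten positions suffice for normal binding.

She should superpose a known complex, place the motif's phosphoserine on the peak, and build in the standard direction. She should then refine, check an omit map, and leave out residues that have no density.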